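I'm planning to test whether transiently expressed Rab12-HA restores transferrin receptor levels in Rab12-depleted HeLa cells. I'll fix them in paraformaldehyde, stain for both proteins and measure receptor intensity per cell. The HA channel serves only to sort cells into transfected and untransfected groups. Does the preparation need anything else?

A quick glance at diffuse HA staining could lead someone to call Rab12 purely cytosolic, when washing out the cytosol with cold digitonin before fixation gives a Golgi pattern. That matters for localization work, where labs' results conflict and you would check against a Golgi marker. Your HA channel just identifies expressing cells, and a diffuse signal does that perfectly well. Set the positive threshold using an untransfected coverslip, compare receptor intensity between your two groups, and fix directly in paraformaldehyde as you intended.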